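Dear student,

Anyone assembling a translation system from purified parts would assume that an enzyme left out is absent. Yet omit nucleoside diphosphate kinase and its activity remains, carried as an impurity in other components. Newly made kinase then seems to contribute little. An input can look unimportant when the control already has enough to drive a response.

That brings me to your project.

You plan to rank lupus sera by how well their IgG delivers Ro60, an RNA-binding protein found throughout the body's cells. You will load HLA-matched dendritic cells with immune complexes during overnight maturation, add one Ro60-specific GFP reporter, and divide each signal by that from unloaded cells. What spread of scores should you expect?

Your unloaded well, like that mixture, is defined only by what you leave out. Ro60 corresponds to the kinase, and the dendritic cell to the component that brings it in. If the cells display your epitope from their own protein, the reporter will fire unfed. Scores would crowd towards one, and effective sera would look useless. This is a possibility, since few TCRs have been examined.

Unlike an impurity, a cell's own protein can't be washed away, so measure the background first. Treat both unloaded and loaded cells with HLA-blocking antibody or its isotype, each at 10 µg/mL. Alongside, try 50,000 monocytes or 300,000 blood mononuclear cells from that donor per 50,000 reporters. If unloaded dendritic cells give a high, blockable signal, rank your sera on whichever weaker presenter still shows a clear need for added Ro60.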